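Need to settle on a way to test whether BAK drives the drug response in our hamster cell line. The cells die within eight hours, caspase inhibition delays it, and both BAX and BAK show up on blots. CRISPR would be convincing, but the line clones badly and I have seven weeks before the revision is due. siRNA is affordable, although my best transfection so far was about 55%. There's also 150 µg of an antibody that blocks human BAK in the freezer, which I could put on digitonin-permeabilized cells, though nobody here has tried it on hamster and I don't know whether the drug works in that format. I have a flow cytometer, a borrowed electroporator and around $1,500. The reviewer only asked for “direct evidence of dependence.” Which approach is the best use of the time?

I'd electroporate Cas9 ribonucleoprotein and test the knockout pools, which avoids cloning. Your siRNA could leave half the cells responsive, and the antibody needs too much validation.

Order two guides against hamster Bak1, one against Bax and a nontargeting control, which should fit your budget with Cas9. Test the BAK guides separately, alongside BAX and double knockouts, since redundancy could hide BAK's contribution.

Optimize electroporation while they ship, then start with 50 pmol Cas9 and 100 pmol guide per 200,000 cells. After seven to ten days, blot for at least 80% protein loss, electroporating again if needed.

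Measure annexin V and viability at four and eight hours in three independent experiments, including floating cells. Protection with both BAK guides answers the reviewer. If editing stalls by week four, cotransfect siRNA with a fluorescent marker and gate on positive cells.

If you do try the antibody, preincubate for 30 minutes at 30°C before triggering cytochrome c release, with equally warmed controls. On ice, it might bind hamster BAK too slowly to block it.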